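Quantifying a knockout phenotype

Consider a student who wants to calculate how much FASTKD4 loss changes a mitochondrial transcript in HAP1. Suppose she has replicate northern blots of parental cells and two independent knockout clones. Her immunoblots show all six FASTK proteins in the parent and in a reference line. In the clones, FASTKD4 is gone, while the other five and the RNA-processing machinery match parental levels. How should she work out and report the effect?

A single knockout can mislead when the parent already lacks a family member or when relatives shift after editing. FASTKD2 expression in HAP1 differs between laboratories, so each stock must be judged on its own blots. Here those show a complete family, with only the target lost, and the usual analysis applies.

Subtract background from each transcript band and divide by its loading control. Divide each clone's value by the parental value on the same blot, then give the mean and spread across replicates. Report a change shared by both clones as the effect of losing FASTKD4.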